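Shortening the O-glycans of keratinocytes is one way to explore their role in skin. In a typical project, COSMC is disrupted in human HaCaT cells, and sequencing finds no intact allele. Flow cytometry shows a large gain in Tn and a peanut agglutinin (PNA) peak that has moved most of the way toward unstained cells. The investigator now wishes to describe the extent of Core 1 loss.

Removing a chaperone is not always equivalent to removing its enzyme. The Core 1 synthase C1GALT1 depends heavily on COSMC, but the homolog COSMC2, originally regarded as a pseudogene, appears to provide inefficient support. A perfect knockout can therefore retain weak, authentic Core 1 staining.

The most useful addition to the experiment is a C1GALT1 knockout in the same line. Unstained cells reveal only autofluorescence, whereas this control also captures PNA binding unrelated to Core 1. Treat all lines with neuraminidase to uncover sialylated Core 1, stain them together, and acquire them at identical settings that resolve dim cells. Then calculate:

Residual binding = (COSMC knockout − C1GALT1 knockout) / (wild type − C1GALT1 knockout).

A repeatable positive value, arising from a shift of the whole peak, probably reflects surviving Core 1. It does not give the proportion of glycans extended.

Compensation has been inferred from staining in very few lines and cannot be assumed in keratinocytes. Check that COSMC2 is expressed and that deleting it removes the shift. Until the controls are complete, describe Core 1 as strongly reduced.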